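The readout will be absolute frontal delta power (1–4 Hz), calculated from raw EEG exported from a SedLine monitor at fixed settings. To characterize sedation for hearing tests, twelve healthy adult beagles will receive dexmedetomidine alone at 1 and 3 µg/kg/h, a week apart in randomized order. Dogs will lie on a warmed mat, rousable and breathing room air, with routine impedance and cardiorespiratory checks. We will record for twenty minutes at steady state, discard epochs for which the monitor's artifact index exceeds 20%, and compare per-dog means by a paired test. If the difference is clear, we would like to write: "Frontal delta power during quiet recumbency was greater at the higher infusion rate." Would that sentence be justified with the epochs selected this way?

The measurement is all voltage fluctuation at 1–4 Hz across the frontal electrodes, in those epochs that an algorithm designed for humans accepts. The concern is whether selection, or something other than brain activity, could make the higher rate appear to have more delta.

Rejection may well differ between rates, since lightly sedated dogs should move more. That would matter for a claim about the whole twenty minutes, but the sentence is restricted to quiet recumbency. Moreover, removing restless periods at the lower rate should leave its drowsier epochs, which would narrow the expected difference.

The index could also mistake large, real slow waves for artifact, and the export could clip them. With settings fixed, both would chiefly remove power from whichever condition has the larger waves. They could hide or shrink an increase, but are poor explanations for finding one.

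Conversely, some contamination will pass the filter. Blinks, head movements and panting can reach the delta band, but should be commoner at the lower rate, again opposing the proposed result. Quiet breathing and slow drowsy eye drift lie mostly below 1 Hz. Dexmedetomidine slows the heart, so cardiac pickup could vary with dose, but even a 10 µV spike occupying a twentieth of each cycle contributes only a few µV² across many frequencies, against the tens to hundreds expected from sedated delta activity. Poor contact, cooling and cardiorespiratory depression are addressed by the checks and warming.

Finally, per-dog means prevent animals with more surviving epochs from dominating the test, and randomized order with a week's washout deals with habituation and carryover. The wording makes no claim that delta measures sedation depth, or that the size of the difference is unaffected by filtering.

If the paired difference is clear and in the stated direction, the sentence is justified with the epochs selected this way, and the study should proceed as designed.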